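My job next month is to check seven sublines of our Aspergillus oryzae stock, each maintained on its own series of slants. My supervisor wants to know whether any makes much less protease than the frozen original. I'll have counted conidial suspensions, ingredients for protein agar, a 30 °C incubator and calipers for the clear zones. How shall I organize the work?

I'll grow the plates for 3 days at 30 °C, mark where each colony ends, and score them after 7 more days at 4 °C. This mould grows across its halo while warm, and I could wrongly condemn a good subline by reading it straight away.

Each replicate gets 1,000 conidia, with the original stock as my known producer. I'll use Czapek-Dox with 1% skim milk substituted for sodium nitrate, since a weakened subline might clear that and show nothing on casein. My sheet needs columns for both colony and clearing diameter.

Why should cold help? My best guess is that the colony stalls while existing enzyme keeps spreading. Older mycelium might also release protease late, so I won't label these as day 3 activities.

I can't claim that a week beats other holds or an earlier reading. Still, the schedule can pick out a severalfold drop, which suits the question. I'll reserve refrigerator space and assay supernatants from any blank or much weaker subline before recommending its disposal.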